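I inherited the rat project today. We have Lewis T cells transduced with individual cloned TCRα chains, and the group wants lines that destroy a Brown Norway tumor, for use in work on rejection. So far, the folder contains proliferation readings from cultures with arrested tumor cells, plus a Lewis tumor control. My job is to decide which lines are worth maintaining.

I need killers, but these readings measure growth, and killing can happen without it. Culling now might cost me half the useful lines. That estimate comes from limited mouse evidence, so I must check it in rats. Alongside the tumor, I'll run arrested Brown Norway splenocytes, which offer the same MHC on professional antigen-presenting cells, with Lewis splenocytes as background. Anything positive against either stimulator goes into a killing assay, along with a few double negatives. I'll maintain whichever lines kill above control T cells and spare the Lewis tumor.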